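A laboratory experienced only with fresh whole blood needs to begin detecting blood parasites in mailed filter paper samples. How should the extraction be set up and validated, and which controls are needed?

Start by adapting the existing blood extraction with a step that releases DNA from paper. For a silica column kit, incubate three 3 mm punches in 180 µL of tissue lysis buffer at 85 °C for ten minutes, cool, then digest with proteinase K for an hour at 56 °C. Bind and wash as usual, elute in 50 µL and test 5 µL. Chelex is cheaper for large surveys, but its extracts are dirtier and store less well. Those punches hold only about 10 µL of blood, so expect lower sensitivity and choose a multicopy target.

Ask senders to use one card type, such as Whatman 903, dry spots for at least four hours and bag them individually with desiccant. Humidity is the main enemy in transit.

To validate, dilute quantified positive blood in negative blood, spot it, and find the lowest density detected in 19 of 20 extractions. Compare paired liquid and dried specimens, ideally around 50 positives, including weak ones, and 50 negatives. Check repeatability across days and operators, and mail some cards to the laboratory to test stability.

Each run needs a weak positive spot, a negative blood spot, blank paper, a PCR positive and a no-template control. A human target confirms that each sample yielded host DNA, while an exogenous spike reveals inhibition. Parasite DNA can be lost while host DNA extracts well, so judge each run, and any change to lysis, by the weak positive spot. Punch clean card between specimens, and check for carryover by alternating strong positives with blanks.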